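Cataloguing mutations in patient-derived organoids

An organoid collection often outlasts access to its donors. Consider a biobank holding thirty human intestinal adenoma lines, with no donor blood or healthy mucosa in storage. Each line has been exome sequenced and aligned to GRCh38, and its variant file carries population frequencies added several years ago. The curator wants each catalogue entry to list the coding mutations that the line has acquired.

Refresh the frequencies first. Even very common inherited alleles can be missing from an older database, so an empty field does not establish rarity. Normalize the variants, annotate them with current ancestry-matched exome, genome and local resources, and exclude those above 5% in any source. Keep missing values distinct from zero. Replacing gnomAD v2.1.1 exomes with v4.0 may increase coding removals by roughly a quarter. Evidence across ancestries and pipelines is thin, so count removals from identical calls under both releases. Without donor normals, list the survivors as candidate mutations.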